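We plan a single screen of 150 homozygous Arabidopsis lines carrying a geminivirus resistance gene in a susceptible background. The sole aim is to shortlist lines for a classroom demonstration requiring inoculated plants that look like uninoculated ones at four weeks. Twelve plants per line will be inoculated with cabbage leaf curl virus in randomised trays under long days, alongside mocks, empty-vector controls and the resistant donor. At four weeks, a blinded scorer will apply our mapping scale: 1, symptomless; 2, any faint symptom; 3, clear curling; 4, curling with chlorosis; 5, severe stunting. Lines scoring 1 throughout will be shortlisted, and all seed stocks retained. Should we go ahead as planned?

The screen needs to identify lines whose inoculated plants look normal at four weeks, so the design should be judged against that purpose. One possible concern is that the scale compresses the resistant end: a score of 1 cannot distinguish immunity from symptomless infection, or rank the best lines. That would matter for mapping resistance or studying its mechanism. Here either kind of plant serves the demonstration, and any faint symptom already moves a plant to 2, placing the boundary exactly where it is needed. Measuring viral DNA would not improve the choice.

A second concern is escape from inoculation, which could make a susceptible line appear resistant. The empty-vector controls will show whether inoculation worked, and randomisation spreads uneven delivery across lines. Even if only half of susceptible plants developed symptoms, twelve independent escapes would occur with a probability of about one in 4,000, giving roughly 0.04 false selections among 150 fully susceptible lines. A partly resistant line could pass more easily, but twelve clean plants is reasonable evidence for a shortlist.

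The strict rule could also reject a useful line because of one blemished plant. The aim does not require finding every good line, however, and retaining all seed makes exclusion reversible. The resistant donor shows whether a symptomless outcome is attainable under these conditions. Long days will encourage bolting, but mocks provide a reference for normal development, and blinding limits wishful scoring. Symptoms emerging after four weeks are irrelevant because the screen and demonstration share the same endpoint.

None of these concerns poses a material risk to the stated aim. The screen should go ahead as planned.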